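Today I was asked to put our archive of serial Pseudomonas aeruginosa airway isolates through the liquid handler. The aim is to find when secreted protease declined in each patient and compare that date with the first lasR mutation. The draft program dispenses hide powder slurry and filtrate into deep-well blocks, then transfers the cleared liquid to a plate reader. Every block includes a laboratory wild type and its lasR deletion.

My main decision is the substrate. Hide digestion can persist after a lineage loses LasR function, so I could date the decline late or miss it entirely. Automation won't fix that, and good laboratory controls cannot vouch for each patient's strain. I'll put Elastin-Congo Red in the blocks and test the same density-adjusted filtrates for casein clearing on milk agar. With thresholds drawn between proficient and deficient controls, I'll mark the earliest isolate that is reproducibly low in both assays, regardless of how much hide it digests.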